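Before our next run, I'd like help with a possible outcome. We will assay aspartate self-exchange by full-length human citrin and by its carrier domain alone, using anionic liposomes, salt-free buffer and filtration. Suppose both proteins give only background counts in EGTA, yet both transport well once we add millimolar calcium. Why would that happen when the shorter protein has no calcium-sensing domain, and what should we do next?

Citrin exchange in this assay has a cation requirement that is independent of the sensor. Chelation can abolish uptake, and either calcium or magnesium can satisfy the requirement. Your shorter protein would be showing that the response does not need the missing domain.

The underlying reason is not known. Negatively charged liposomes may be unstable without cations. Alternatively, cations may help intact vesicles adhere to the filter, or mask charge that repels aspartate. You need not choose among these to fix the experiment.

Remake both preparations with 5 mM EGTA and 3 mM MgCl₂. Assay in 20 mM HEPES, pH 7.4, containing 5 mM EGTA and an initial choice of about 1.5 mM free magnesium. Test with and without 1 mM free calcium, about 6 mM total, keeping pH and free magnesium equal. Include a folded calcium-site mutant, since full activity argues against magnesium just occupying that site.

Should stimulation remain, try more magnesium, and accept sensor regulation only if it persists and the active short protein lacks it. If magnesium restores transport and the stimulation goes, drop the regulatory claim.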